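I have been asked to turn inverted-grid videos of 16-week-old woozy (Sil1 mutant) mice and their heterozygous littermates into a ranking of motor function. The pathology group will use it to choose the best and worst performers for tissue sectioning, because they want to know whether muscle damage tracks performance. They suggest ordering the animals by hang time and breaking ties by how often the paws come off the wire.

The tissue comparison will only be as good as my ranking, and that tiebreaker would turn it upside down. Both genotypes hang for most of two minutes, so ties would decide a great deal. Healthy mice let go with their hindlimbs roughly twenty times as often as woozy mice, which mostly stay attached and pause. I would be sending healthy animals to pathology as the worst performers.

I'll have the 120 s trials scored blind to genotype. Hindpaws leaving the grid while the forepaws hold will count as a release, kept apart from missed grasps and grip loss that ends in a fall. We'll also count and time pauses, trying a 1 s minimum on coded pilot clips first. If hang times differ, I'll divide counts and immobile time by time spent hanging.

Releases probably reflect better motor ability, though exploration may contribute, and their genotype difference is established only with sexes pooled. Pathology will get latency, immobility and releases in separate columns, with more immobility provisionally ranked as worse and more releases as better.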